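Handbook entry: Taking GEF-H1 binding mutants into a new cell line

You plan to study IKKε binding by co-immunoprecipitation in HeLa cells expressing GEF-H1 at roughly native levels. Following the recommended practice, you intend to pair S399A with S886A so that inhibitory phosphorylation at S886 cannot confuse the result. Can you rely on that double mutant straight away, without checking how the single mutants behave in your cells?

Co-precipitation reflects a bait's phosphorylation as well as its binding surface. With GEF-H1 overexpressed in HEK293T cells, S399A eliminates detectable IKKε binding at least partly by increasing S886 phosphorylation, and the double binds. Another cell type or expression level may behave differently, so run your own check.

1. Process wild type, S399A, S886A and the double together. You cannot claim a rescue without showing a loss in the same cells.
2. Probe precipitates for GEF-H1, IKKε and phospho-S886. Restored binding without increased phosphorylation in S399A suggests compensation for another defect.
3. Normalize to precipitated GEF-H1, because poor bait recovery can mimic weak binding.
4. Judge singles against wild type and the double against S886A. Removing the inhibitory site can boost binding independently of S399.
5. Read phosphorylation and binding together. A rise plus full rescue points to regulation, whereas partial rescue leaves room for a contribution from S399. Failed rescue cannot separate lost contact, misfolding and other regulation.

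If the double restores any binding in your line, record S399 as nonessential there.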